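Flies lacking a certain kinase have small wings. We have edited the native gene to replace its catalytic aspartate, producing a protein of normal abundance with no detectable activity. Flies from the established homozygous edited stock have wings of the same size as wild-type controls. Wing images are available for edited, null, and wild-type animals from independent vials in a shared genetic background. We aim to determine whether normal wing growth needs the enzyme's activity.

The natural first move is to compare wing area across the three genotypes, and we will do exactly that. We will account for sex, treat vials as replicates, and report differences with confidence intervals. If the edited flies exceed the nulls and match wild type within a biologically justified margin, we will conclude that catalysis is dispensable for wing growth under these conditions.

Additional substitutions and ATP affinity measurements matter when an inactive mutant fails, because it may have lost more than catalysis. Primed PKCα D463N, for instance, has over 1,000-fold weaker ATP binding and altered cellular behavior, whereas equally inactive D463H resembles or outdoes wild type. Evidence from different groups is mixed, so anyone interpreting a failed allele should check this for their own kinase.

Our allele supports normal growth, leaving no failure to explain. It also does so at native abundance without overshooting, which gives no sign of a gain-of-function bypass. We will proceed with this single allele.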